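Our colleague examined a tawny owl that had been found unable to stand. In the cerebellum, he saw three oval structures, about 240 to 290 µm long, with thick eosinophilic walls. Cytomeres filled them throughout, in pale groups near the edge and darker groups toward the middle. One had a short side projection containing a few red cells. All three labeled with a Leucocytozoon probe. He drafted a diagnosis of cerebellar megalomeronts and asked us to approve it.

The side projection containing red cells looks like a vascular branch. Since no central body, or greatly enlarged host nucleus, is described, these could be vessels stuffed with ordinary meronts. That would explain their size, walls and probe signal equally well, and the draft would then miss vascular obstruction in the brain.

Before approval, he should test the walls. He needs consecutive 2 µm sections for H&E, hybridization and alpha-smooth muscle actin, plus deeper levels in case a central body was missed. For actin, he should start with 20 minutes of retrieval at 97 °C in pH 6 citrate, followed by 30 minutes with clone 1A4 at 1:500, tuning the dilution on the section's normal vessels. Labeled muscle layers or pericytes at the wall would favor a vessel. Collagen staining would not decide it, and a negative endothelial marker means nothing unless normal vessels label.

Anatomy must agree, because myofibroblasts can make a capsule actin-positive. He should trace the projection toward nearby infected capillaries and confirm that the wall around the red cells is intact, as blood can enter a torn megalomeront. He should also seek a flat to cuboidal lining, possibly with minute, probe-positive parasites in vacuoles. The pale and dark groups may resolve into young and mature meronts, bunched like grapes, each with its own cytomeres.

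If staining and anatomy concur, the diagnosis becomes "intravascular meront cluster," with cluster diameters and any occlusion, gliosis or inflammation recorded. A central body within one enlarged cell would uphold his draft. Anything else remains "large exo-erythrocytic structure, stage undetermined." If the owl also carries Haemoproteus, whose megalomeronts have no central body, he needs a separate probe for each genus.

The accuracy of this approach is unknown, so he should verify several features at successive levels of each structure.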